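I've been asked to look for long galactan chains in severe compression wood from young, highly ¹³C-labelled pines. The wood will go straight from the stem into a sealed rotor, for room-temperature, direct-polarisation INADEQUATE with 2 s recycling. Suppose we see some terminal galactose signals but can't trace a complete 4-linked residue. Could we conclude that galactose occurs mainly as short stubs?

Drying damage would be the obvious objection, but this wood is sealed fresh. What bothers me is arguing from absence with a selective method. When detection depends on motion and sharp lines, an abundant component can nearly vanish just by being restrained.

Here the restrained component is the galactan backbone. Even fresh compression wood holds it relatively still and disordered, so its lines spread under those of cellulose. Long chains would give exactly this fragmentary spectrum, and I'd be calling them stubs.

I'll ask for cross-polarisation proton-driven spin diffusion at 30 ms mixing, run identically on compression wood and galactan-poor opposite wood. I'll subtract opposite-wood slices at 78.5 ppm (4-linked C4) and 69.5 ppm (terminal C4), scaling first to cellulose at 89 ppm. A backbone should give peaks near 105, 72–76 and 62 ppm that survive changes in scaling. That would establish 4-linked residues, though I can't get chain lengths from the difference intensities.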